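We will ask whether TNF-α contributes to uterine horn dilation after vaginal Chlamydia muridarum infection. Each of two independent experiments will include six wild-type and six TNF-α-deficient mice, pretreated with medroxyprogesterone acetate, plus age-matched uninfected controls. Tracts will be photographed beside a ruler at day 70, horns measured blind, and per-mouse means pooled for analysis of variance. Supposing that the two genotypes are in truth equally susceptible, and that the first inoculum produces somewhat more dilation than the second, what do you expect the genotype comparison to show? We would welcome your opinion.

From the mouse's side, the sequence is the same in both genotypes. Medroxyprogesterone holds the tract in a receptive state, the bacteria ascend over the following days, and inflammation subsides as genital infection clears over several weeks. What remains at day 70 is lasting structural damage and retained fluid. This is the state of interest, and it will not disappear during the minutes between dissection and photography if the horns are kept moist and intact.

The main concern is that pooling could turn a difference between runs into a difference between genotypes. That would require one genotype to be overrepresented in the stronger run, or to respond differently to it. Here each inoculum goes into six mice of each genotype, and susceptibility is equal by assumption. The extra dilation therefore raises both means equally and cancels from their difference. Even losing one mouse would shift the comparison by less than a twentieth of the gap between runs. If run is omitted from the analysis, that gap enters the residual variance, making the test slightly conservative.

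A second possibility is that cycling has resumed by day 70, so that horns swollen around oestrus resemble diseased ones. To create a false difference, cycle stage would have to be substantially skewed by genotype. It is more likely to add scatter to both groups, and the uninfected controls will show the normal range.

The expected result is similar dilation in infected wild-type and TNF-α-deficient mice, with both exceeding uninfected controls on average and no significant genotype difference. A false positive remains possible at about the nominal 5% rate or a little below. Pooling is sound, and including experiment as a blocking factor will recover some precision. The genotype difference should be reported with its confidence interval, since twelve mice per group cannot exclude a small effect.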